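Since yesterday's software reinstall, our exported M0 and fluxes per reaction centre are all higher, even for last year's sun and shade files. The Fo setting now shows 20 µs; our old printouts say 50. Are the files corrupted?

Your files are almost certainly fine. The reinstall has probably reset Fo to 20 µs, and the software is recalculating old traces with that setting when you export them.

M0 is normally calculated as 4 × (F300 − Fo)/(Fm − Fo), where the 4 assumes a 250 µs interval, from 50 to 300 µs. Fluorescence is lower at 20 µs, so starting there includes more of the rise. If the multiplier stays at 4, M0 goes up by roughly 10%, which feeds into the fluxes per reaction centre.

To confirm and fix it:

1. Copy the raw files and old exports somewhere safe before saving anything.
2. Set Fo to 50 µs, reopen a file for which you have a printout, and export it again. The values should match to within rounding.
3. If they do, re-export everything processed since the reinstall. Restart the program to check that the setting sticks.
4. If they don't, compare Fm and the readings at 50 µs, 300 µs and 2 ms with the printout. Matching readings point to a changed formula, so ask the manufacturer for your previous version or calculate the parameters in a spreadsheet. If the readings differ, check the other time markers and any baseline correction or smoothing.

I would stay with 50 µs for this study. The 20 µs point can be closer to true Fo on an instrument that resolves it reliably, but switching means reprocessing the whole dataset. Avoid applying a single correction factor, because the shift depends on the steepness of each initial rise and may differ between sun and shade leaves.

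Before your next measurements, also check that flash intensity, duration and gain haven't reverted to defaults. Intensity matters most, since the fluxes depend on it and re-exporting cannot undo a change.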